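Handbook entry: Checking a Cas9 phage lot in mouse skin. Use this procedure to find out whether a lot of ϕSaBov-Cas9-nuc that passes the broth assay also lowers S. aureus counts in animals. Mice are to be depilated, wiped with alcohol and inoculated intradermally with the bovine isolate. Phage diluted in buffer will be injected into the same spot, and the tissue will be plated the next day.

1. Confirm the route. Phage sprayed onto the skin surface in plain liquid gives no detectable killing, probably because it dries, so surface treatment calls for swabbed hydrogel. This dose goes into the dermis, where liquid works.
2. Prepare 500 particles per CFU inoculated. At that dose, expect survivors to be several hundredfold fewer than in controls.
3. Prepare non-targeting phage identically, so that the difference reflects targeted killing.
4. Inject both preparations in plain buffer as planned, and compare viable counts at 24 hours.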